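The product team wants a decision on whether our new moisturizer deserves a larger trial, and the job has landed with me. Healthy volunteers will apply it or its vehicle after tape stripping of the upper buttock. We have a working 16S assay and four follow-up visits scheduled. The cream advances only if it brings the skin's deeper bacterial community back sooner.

Ordinarily I would score recovery against the fresh wound, but about 15 strips leave bacterial DNA undetectable, so I could end up ranking creams by resemblance to contaminants. I will take the deep baseline at about 10 strips, with separate patches for 0, 5 and 10 on one buttock. The other buttock gets one 15-strip wound per treatment per visit, each swabbed once and compared with that person's surface and deep baselines. Findings differ between labs, so I must first confirm by qPCR that our 10-strip swabs reliably exceed blanks.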